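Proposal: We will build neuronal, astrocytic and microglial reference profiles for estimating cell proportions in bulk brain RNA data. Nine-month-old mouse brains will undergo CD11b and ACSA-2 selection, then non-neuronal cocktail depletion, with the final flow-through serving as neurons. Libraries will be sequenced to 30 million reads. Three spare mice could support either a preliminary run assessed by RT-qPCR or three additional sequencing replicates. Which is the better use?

Review: Two of your references consist of cells captured for a marker, while the third is a remainder. A remainder inherits every failure of the steps before it, because escaping capture is the only condition for entry. Here, endothelial cells are targeted by neither glial selection, and any that the cocktail labels weakly will enter the neuronal reference, as may oligodendrocytes. Your model could then credit vascular or myelin RNA in bulk tissue to neurons. Extra replicates would only estimate that mixed profile more precisely.

Spend the mice on the preliminary run. Experience with this cocktail in adult brain is mixed, for unknown reasons: it can deliver at least 90% purity, or leave many cells of either type. Measure Pecam1, Cldn5 and Olig2 against Map2 and Tubb3.

If endothelium remains, split a suspension and give one part 10 µL of CD31 MicroBeads together with the usual 20 µL of anti-biotin beads, for 12 minutes at 2–8°C. Support for this addition is slight, so confirm that it helps. Ct(Cldn5) minus Ct(Map2) should rise, each cycle marking about a halving of relative endothelial signal. If oligodendrocytes remain, try anti-O4 beads before the cocktail.

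Record recovery too, which may be near 24,000 cells or upwards of 450,000. If the neurons provide less than about 100 ng of RNA, prepare all three references by one low-input method.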